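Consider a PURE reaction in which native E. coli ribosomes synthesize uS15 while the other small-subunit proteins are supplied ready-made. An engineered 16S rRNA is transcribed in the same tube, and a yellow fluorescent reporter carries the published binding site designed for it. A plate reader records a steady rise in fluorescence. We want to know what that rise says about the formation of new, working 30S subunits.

Fluorescent protein looks the same whichever subunit makes it. While resources are not limiting, approximately

F = B + Nw + Em,

where B is background, N and E are native and engineered subunit amounts, and w and m are their outputs per subunit on this reporter. Reading F − B as assembly assumes that Nw is negligible. Yet E may be small, and unmodified parts make m low.

The ratio of wanted to unwanted signal is (E/N)(m/w). This determines the procedure.

First, measure w. Run the published orthogonal Shine–Dalgarno (SD) reporter and a normal reporter with equal amounts of each subunit type separately, plus a blank without 16S. If n is native output per subunit on the normal reporter, leak is w/n and discrimination is m/w. Leak cannot be borrowed from the literature, where it runs from undetectable to about 10%.

Second, shrink w if necessary. A site resembling the native anti-SD should pair poorly with it. One choice is therefore the standard strong SD's complement, with the engineered anti-SD complemented to restore antiparallel pairing at unchanged start-codon spacing. Leak can approach background, about 2%. Evidence is limited and pyrimidine richness guarantees nothing, so remeasure, then choose by leak and discrimination. Engineered activity on other messages appears nowhere in the ratio, so one-sided orthogonality suffices.

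Third, keep N small, with 0.03 µM native 30S and 0.3 µM 50S. The uS15 gene retains a normal SD so that these ribosomes can translate it.

Fourth, support E and m. Supply the other proteins at 0.5 µM each, including bS1, which the complemented pair strongly requires. Use templates at 20 nM for 16S, 2 nM for reporter and 4 nM for uS15. Give early-binding uS15 two hours of synthesis before transcribing rRNA.

Finally, record four hours at 37 °C. Omitting the 16S template sets E to zero, so F should equal B. Omitting the uS15 template is less decisive, because some ribosomal proteins are dispensable and removing a template eases competition.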